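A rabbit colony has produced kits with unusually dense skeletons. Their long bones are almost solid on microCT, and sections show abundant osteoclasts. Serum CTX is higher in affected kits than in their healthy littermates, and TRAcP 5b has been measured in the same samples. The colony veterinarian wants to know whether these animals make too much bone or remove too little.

Serum CTX pools collagen fragments from every osteoclast in the body. At a given clearance, it roughly follows N × r, where N is cell number and r is resorption per cell. Extra bone surface can carry many more cells, so N may outweigh a collapse in r. This explanation is likely but unproven.

Serum TRAcP 5b roughly follows N × s, where s is secretion per cell. Dividing gives r/s, which can look normal if one trafficking defect lowers both.

You must therefore measure r directly. Since bone fills the marrow, take spleen precursors from about six kits per group. Differentiate them on bone slices with M-CSF and RANKL, piloting doses on healthy rabbit cells. For each kit, calculate:

r = resorbed area / multinucleated TRAP-positive cells in parallel wells.

Compare the confidence interval for the affected/healthy ratio with a margin preset from healthy variability. If osteoclasts form and the interval falls below it, resorption is defective regardless of serum. If it straddles the margin, add kits. Above it, the cells are intrinsically functional, but blaming formation still requires evidence such as calcein labeling.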